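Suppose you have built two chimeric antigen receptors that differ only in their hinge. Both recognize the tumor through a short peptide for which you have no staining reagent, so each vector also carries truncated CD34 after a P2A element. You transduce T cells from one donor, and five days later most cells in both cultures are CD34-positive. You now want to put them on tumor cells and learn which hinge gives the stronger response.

Before you match those cultures on CD34, blot for the receptor itself. Two proteins can share a transcript without both accumulating. One construct may make plenty of marker and almost no CAR, and you would blame hinge function. Nobody knows how often this happens, or why, so check every final construct.

Lyse about five million washed cells per culture, including the donor's untransduced cells. Run equal protein on a reducing gel and probe for the cytoplasmic region of CD3ζ. Every lane should show the native chain near 16 kDa. Your CAR is the heavier band that untransduced cells lack. Divide its unsaturated signal by your loading control, then by the CD34-positive fraction. That roughly measures total CAR per transduced cell, although it cannot establish surface display.

If the values are similar, go ahead and match the cultures. If they are far apart, your comparison is confounded. And if one band is nearly gone, extra cells won't make things fair. Sequence that plasmid and try the receptor without the marker cassette, because the design itself may work.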